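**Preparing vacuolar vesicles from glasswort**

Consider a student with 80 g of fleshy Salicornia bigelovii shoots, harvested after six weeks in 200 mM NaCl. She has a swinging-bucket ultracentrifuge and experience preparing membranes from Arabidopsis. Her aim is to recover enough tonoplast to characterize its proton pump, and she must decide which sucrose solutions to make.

Most people would first collect the band above 22% (w/w) sucrose. That band may look clean, yet it would miss most of this tonoplast, which settles near 1.11–1.13 g/mL, or 26–31% sucrose. These values are estimates from one species' shoots, so local measurements take priority.

Prepare microsomes in buffer matched to the sap's osmolality, and load them onto a continuous 20–45% gradient. Centrifuge at 100,000 × g for about 14 hours at 4°C. Divide the gradient into twelve equal fractions and measure each with a refractometer. Probe for tonoplast (V-ATPase), plasma membrane (P-type H⁺-ATPase) and thylakoids (PsbA), checking also for endoplasmic reticulum and mitochondria.

Calculate each fraction's share of the total V-ATPase, because purity alone conceals losses. Pool the peak, or bracket it with two sucrose layers in later preparations.

If calibration must wait, an untested starting point is 22–24% over 32–34%, spun at 100,000 × g for two to three hours. Harvest between these layers, saving the upper band and pellet until all three are assayed.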